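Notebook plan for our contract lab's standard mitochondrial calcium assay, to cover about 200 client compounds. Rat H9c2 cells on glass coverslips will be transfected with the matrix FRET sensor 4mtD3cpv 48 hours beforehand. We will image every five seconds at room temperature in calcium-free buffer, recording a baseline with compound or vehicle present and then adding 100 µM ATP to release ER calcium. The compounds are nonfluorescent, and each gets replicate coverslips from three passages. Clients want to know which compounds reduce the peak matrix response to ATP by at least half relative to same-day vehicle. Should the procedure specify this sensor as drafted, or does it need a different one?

A screen with a fixed halving threshold depends on how faithfully the signal follows calcium near the vehicle peak. The assumption deserving most scrutiny is therefore that 4mtD3cpv, with a dissociation constant around 0.6 µM, has room to respond. Mitochondria close to ER release sites can reach tens of micromolar in some cells. At that level, a compound could halve uptake while leaving a convincing, almost unchanged trace.

That case is weaker under these conditions. ATP in calcium-free buffer draws on a finite store without sustained influx, and H9c2 myoblasts at room temperature are more plausibly expected to give submicromolar to low micromolar matrix peaks. A much lower-affinity sensor would sacrifice signal there, particularly in the inhibited responses that clients care about. Nothing stated justifies that trade.

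Curvature matters even without saturation, however. With simple binding, a rise from 0.1 to 1 µM moves occupancy from about 14 to 63 percent. Halving that calcium rise still gives 48 percent, reducing the signal excursion by only about 30 percent. Applying the cutoff directly to ratio changes would thus risk missing real hits. Calibration addresses this without a new construct.

The remaining objections carry little weight. Five-second sampling should capture a matrix transient lasting tens of seconds, and 48 hours is reasonable for expression and targeting. Ratio imaging largely cancels expression differences, the compounds are nonfluorescent, and cpVenus tolerates ordinary matrix pH changes. Same-day vehicles and three passages cover routine variation. Compounds acting on ER release will also score, but they legitimately meet the clients' stated endpoint.

Specify 4mtD3cpv as drafted. I am reasonably confident that its range suits this stimulus, although the peak concentration is inferred. As the one precaution, obtain minimum and maximum ratios each day using ionomycin with EGTA and then saturating calcium, and apply the 50 percent cutoff to the calibrated calcium rise.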